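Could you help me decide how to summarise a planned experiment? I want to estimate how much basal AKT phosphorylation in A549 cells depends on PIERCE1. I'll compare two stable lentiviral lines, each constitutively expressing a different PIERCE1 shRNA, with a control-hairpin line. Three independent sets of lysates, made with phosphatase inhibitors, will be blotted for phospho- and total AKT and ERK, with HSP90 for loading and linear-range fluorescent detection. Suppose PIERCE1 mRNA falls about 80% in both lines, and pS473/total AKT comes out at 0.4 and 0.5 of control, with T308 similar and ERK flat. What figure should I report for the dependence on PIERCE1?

Following the signal from cell to ratio, the first concern is whether it falls because PIERCE1 is lost. A hairpin can silence other genes, and selection can change a line. However, two different sequences would have to lower both AKT sites by similar amounts while sparing ERK, and your control has also been through transduction and selection. With pooled lines harvested at similar density and serum exposure, that coincidence is unlikely.

Next, phosphate could be lost during lysis, or protein left in the pellet or gel. These losses would need to be about twice as severe for phospho-AKT in both knockdown lines. Inhibitors, parallel handling and linear detection make that implausible, and total AKT against HSP90 will show whether the denominator has moved.

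Finally, about 20% of the mRNA remains and may support some of the residual phosphorylation. That limits extrapolation to complete loss, so don't divide the effect by 0.8.

I would report that basal AKT S473 phosphorylation, relative to total AKT, fell by about 55% (60% and 50% for the two hairpins) at roughly 80% PIERCE1 mRNA knockdown. Give each hairpin's interval from the three lysate sets, and note that T308 agreed and ERK was unchanged. Roughly half of the basal signal depends on normal PIERCE1 levels in these cells.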